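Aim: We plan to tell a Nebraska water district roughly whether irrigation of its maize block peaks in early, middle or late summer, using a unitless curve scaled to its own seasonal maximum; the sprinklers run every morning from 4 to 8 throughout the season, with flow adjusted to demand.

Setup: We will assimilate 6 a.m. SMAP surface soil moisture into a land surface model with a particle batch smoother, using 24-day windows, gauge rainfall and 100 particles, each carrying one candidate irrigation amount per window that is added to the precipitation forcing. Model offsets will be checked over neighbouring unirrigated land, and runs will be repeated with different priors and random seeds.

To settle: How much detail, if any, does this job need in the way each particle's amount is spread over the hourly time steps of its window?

Our 6 a.m. observation falls halfway through the sprinkler run, when the surface has just received two hours of water. If we spread each particle's amount around the clock, the model will tend to be too dry at that moment, and the smoother will favor larger amounts to compensate, although results on this inflation differ between groups. A constant proportional error would vanish when we scale to the seasonal maximum, so this may matter little for our purpose. Still, we know the schedule, and using it costs almost nothing. Because it never changes, we have no reason to sample start times or irrigation days, and daily variations in flow are finer than a 24-day estimate needs.

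What scaling cannot remove is an error that changes through the summer. A SMAP footprint is tens of kilometers across, so it probably includes pasture and dryland fields along with our maize. Early on, soil emission reaches the satellite from all of them. As the maize fills out, its wet canopy increasingly masks the irrigated soil, while drier ground under thinner cover remains visible. We could therefore lose sensitivity to irrigation just when demand is highest, flattening a midsummer peak or pushing it toward either end of the season. Water on the leaves during the overpass could add to that error.

Our check over unirrigated neighbors should catch regional model drift, but that land has neither the same canopy nor running sprinklers. Gauge rainfall limits the risk of mistaking storms for irrigation, and new seeds will show whether 100 particles are enough. The runs with different priors are more useful here, since windows with little irrigation signal may simply follow the prior, although a consistently dry retrieval could pass that test too.

We should divide each amount equally among the 24 days and evenly over the four hours from 4 to 8, and we can be quite confident that further timing detail would buy nothing. Before naming the peak, we should lay SMAP's vegetation opacity over our curve. If inferred irrigation sags just as the canopy is densest, we should tell the district that a midsummer peak cannot be excluded.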